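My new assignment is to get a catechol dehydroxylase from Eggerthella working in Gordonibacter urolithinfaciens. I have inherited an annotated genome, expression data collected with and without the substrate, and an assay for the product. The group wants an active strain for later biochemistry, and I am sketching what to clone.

Ordinarily I would pick the subunits, regulators and recognizable maturation genes, but that trusts annotation to tell me what is essential. For dopamine dehydroxylase, the plausible-looking membrane anchor is expendable, while all of dadhD–H are required, including a hypothetical gene and a helicase-domain gene. I cannot count on the host or another cluster to fill gaps.

So I will clone the full stretch of co-induced genes, however odd their names, plus its regulators and any shared accessory block. Trimming can wait until LC–MS/MS shows product.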